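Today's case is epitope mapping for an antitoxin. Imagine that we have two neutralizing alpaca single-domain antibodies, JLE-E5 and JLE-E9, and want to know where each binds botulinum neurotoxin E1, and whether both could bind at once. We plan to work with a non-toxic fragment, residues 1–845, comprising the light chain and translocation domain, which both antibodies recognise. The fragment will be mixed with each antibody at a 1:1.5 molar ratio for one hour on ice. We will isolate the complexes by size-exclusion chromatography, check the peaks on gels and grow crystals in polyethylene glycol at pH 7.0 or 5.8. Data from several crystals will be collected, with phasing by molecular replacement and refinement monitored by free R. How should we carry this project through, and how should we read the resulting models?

It helps to follow the fragment through your procedure. It starts without its receptor-binding domain, so could it relax into a different shape? The light chain and translocation domain share an extensive interface, reinforced by the encircling belt and a disulfide, and form a stable unit. Both antibodies also recognise it. Misleading epitopes would require substantial refolding, whereas small loop or hinge movements are much more likely. Antibody binding will probably make similarly local adjustments.

During the hour on ice, the fragment meets excess antibody at concentrations that should be well above the dissociation constant. On the column, free antibody separates away, but a tight complex should persist, as your gels will show. It then spends days in polyethylene glycol. At pH 5.8, might it respond as though it were in an endosome? That transition generally needs stronger acidity and is favoured by membranes, so I expect the resting conformation in both conditions. Comparison with the known intact structure will reveal any large departure.

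I would proceed as planned. Solve each complex using the corresponding part of the published E1 structure and a single-domain antibody model with its binding loops removed, then build those loops into difference density. Merge only isomorphous crystals and keep one free R set for each dataset. Read each epitope from the well-ordered, extensive interface made by the binding loops, distinguishing it from lattice contacts, and confirm it with binding measurements on substituted fragments.

Then superimpose both complexes on the fragment, and on the intact structure to check clearance from the missing domain. Separate footprints with no antibody clashes predict simultaneous binding, while overlap predicts competition. Confirm that with sequential binding or a ternary complex on size exclusion. The models should be reliable epitope maps for the intact toxin, although any neutralisation mechanism they suggest remains a hypothesis.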